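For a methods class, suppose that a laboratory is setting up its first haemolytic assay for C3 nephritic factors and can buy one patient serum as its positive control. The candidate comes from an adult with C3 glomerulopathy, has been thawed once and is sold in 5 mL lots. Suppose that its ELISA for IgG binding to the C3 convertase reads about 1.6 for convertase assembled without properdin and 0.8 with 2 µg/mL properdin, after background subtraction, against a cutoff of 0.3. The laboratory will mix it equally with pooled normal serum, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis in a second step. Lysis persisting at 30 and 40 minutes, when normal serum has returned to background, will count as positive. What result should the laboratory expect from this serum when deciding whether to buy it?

My first thought is that this serum should be positive, since both ELISA readings exceed the cutoff. But the ELISA measures binding, whereas the haemolytic assay needs convertases that survive decay and go on to cleave C5.

I doubt that one thaw matters, because IgG is robust. Low C3 in the patient should be largely covered by the normal serum, and the C5 blockade is removed before lysis is developed.

What troubles me is the direction of the properdin effect. Properdin stabilizes the convertase, so it should leave more antigen on the plate, yet the signal falls from 1.6 to 0.8. That suggests properdin competes with the antibody or alters its epitope, although a plate artefact is possible.

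How much properdin will the antibody face? Normal serum contains very roughly 5 to 25 µg/mL, and properdin concentrates on C3b-coated cells. Diluting the mixture lowers that concentration, but it dilutes the antibody too. If the ELISA used well-diluted patient serum, the antibody could fare better on the cells, but I have no titration to show that. I therefore cannot treat 0.8 as a floor.

Could properdin's own stabilization make up the difference? It also acts in the normal control, which has decayed by the scoring times, so it cannot produce a positive alone. The antibody must stabilize enough of the convertases that support C5 cleavage, and those are the very ones most dependent on properdin. Some residual binding might suffice, but an antibody that prefers properdin-free convertase could mainly consume C3 in solution, reducing deposition on the cells.

On balance, I expect weak or absent persistence, with lysis near background at 30 and 40 minutes. I am only moderately confident, since competition is my inference and such sera can test positive. I would not buy the lot unless a trial aliquot first gives clear late lysis in this exact assay.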